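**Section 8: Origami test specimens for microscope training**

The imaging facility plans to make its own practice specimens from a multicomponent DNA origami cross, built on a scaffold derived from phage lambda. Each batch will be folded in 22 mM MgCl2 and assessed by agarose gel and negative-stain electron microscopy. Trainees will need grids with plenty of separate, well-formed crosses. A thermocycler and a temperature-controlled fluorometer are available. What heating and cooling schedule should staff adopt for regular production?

Anneal only across the temperatures where the cross folds, then chill it promptly. A 2.5-day ramp may seem safer, but in multicomponent origami at 18–24 mM MgCl2 it yields about as much monomer as a targeted 1–4 hour program, along with far more multimers and aggregates. That knowledge is qualitative and covers a few designs from one design tool, so verify it for this cross and scaffold.

1. **Prepare a scouting sample.** Put 250 µL of folding mixture, containing 10 nM scaffold and 100 nM staples, in the fluorometer. Set both excitation and detection to 350 nm to follow scattered light as structures assemble.
2. **Denature at 67 °C, then descend by 1 °C every 30 minutes, recording throughout.** Hurrying can make folding appear to occur at lower temperatures.
3. **Mark the steps with large intensity rises.** These form the folding window. Another design's window may miss yours entirely. Screening temperatures by gel is also acceptable, as scattering has not been shown to be better.
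4. **Fold the production batch.** Hold at 67 °C for 15 minutes, then cross the window at 30 minutes per degree. Allow up to an hour wherever the signal was still climbing, since assembly there needs more time.
5. **Cool quickly to 4 °C.** This avoids both prolonged warmth and slow cooling below 40 °C. Which of these produces the extra aggregates is unsettled.
6. **Run an agarose gel.** Scattering cannot tell monomers from clumps. For the first batch, load an equal amount of long-ramp product from the same mixture alongside.
7. **Examine the leading band by electron microscopy.** Band position alone does not establish shape.

If folding is incomplete, widen the window or lengthen the holds. If both programs aggregate, revisit the magnesium concentration. When the short program gives a cleaner lane with comparable monomer, make it the facility standard.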